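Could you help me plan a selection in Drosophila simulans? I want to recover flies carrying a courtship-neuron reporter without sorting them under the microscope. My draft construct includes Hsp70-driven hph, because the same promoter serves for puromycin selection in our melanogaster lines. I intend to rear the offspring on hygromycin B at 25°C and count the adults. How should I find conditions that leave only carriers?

Most people would copy the puromycin routine and vary only the dose. That risks losing the carriers. In homozygous D. melanogaster, hph in the Hsp70-CP6 cassette at VK00033 requires developmental heat shock, although puromycin selection works unheated with that promoter and site. Your species needs its own test.

Since the construct is still a draft, consider nptII, starting around 350 µg/mL G418 without heat. If you keep hph, plan on heating. A day after setting up crosses at 25°C, immerse the vials three-quarters in 37°C water for 30 minutes, then return them. Repeat every two days for a week, remove the parents, and allow two more weeks.

With either marker, rear matched non-carriers and carriers of the intended copy number on solvent and several doses, both heated and unheated. For hygromycin, cover at least 35 to 65 µg/mL. Judge survival against solvent vials with the same temperature treatment.

Take the lowest dose that kills every non-carrier and spares carriers, keeping the heat unless an unheated dose succeeds. If nothing works, adjust the doses or switch markers.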